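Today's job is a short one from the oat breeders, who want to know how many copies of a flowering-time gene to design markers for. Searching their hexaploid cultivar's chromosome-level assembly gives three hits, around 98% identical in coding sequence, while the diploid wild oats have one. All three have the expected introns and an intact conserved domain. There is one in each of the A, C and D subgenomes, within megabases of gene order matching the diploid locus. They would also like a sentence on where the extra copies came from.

Do three similar hits mean three oat genes? Good introns and an intact domain would not be enough to tell me. Large integrated DNA viruses can carry genes with both, and a genome holding many copies of the virus then seems to hold a family of paralogs. That possibility matters when similar genes sit in a long repeated block of unknown origin, and the remedy is to identify the block and see whether its copy number matches theirs.

In this case the repeated unit is the oat chromosome set itself. There are three subgenomes and one gene in each, at the position it occupies in the diploids, with ordinary oat genes running on for megabases. Polyploidy accounts for every copy, and I have no unexplained element to chase.

I will record three homoeologs and do the routine work: align them with the diploid sequences, confirm the subgenome assignments, and pick differences that allow copy-specific primers. My sentence for the breeders will say that the copies were inherited from the ancestral genomes that combined to form hexaploid oat.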